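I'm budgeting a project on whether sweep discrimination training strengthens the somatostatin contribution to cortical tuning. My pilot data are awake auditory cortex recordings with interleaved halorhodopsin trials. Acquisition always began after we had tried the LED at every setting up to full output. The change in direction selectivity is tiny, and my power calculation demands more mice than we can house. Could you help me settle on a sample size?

Hold off on using that effect size. Heavy interneuron silencing during setup can leave cortex lastingly bursty and unresponsive, compromising both trial types and possibly shrinking their difference. Without earlier recordings, you cannot tell.

Run a fresh pilot in unexposed mice. Record a baseline, increase the light from dim, and stop at the first clear rise in spontaneous firing, roughly 25–100%, whatever brightness that takes. This hazard is unquantified and findings differ across labs, so verify that light-off firing, burstiness, and sound responses survive calibration and the session. Calculate your sample size from those stable recordings.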